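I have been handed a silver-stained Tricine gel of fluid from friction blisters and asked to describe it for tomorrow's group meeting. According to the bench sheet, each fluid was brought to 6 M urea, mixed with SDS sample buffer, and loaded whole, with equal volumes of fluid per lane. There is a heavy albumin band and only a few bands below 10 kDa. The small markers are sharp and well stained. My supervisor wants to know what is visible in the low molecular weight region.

A hasty write-up would blame these few bands on poor extraction and send someone off to repeat the work. That explanation belongs to wound fluid spun through an ultrafilter in urea alone. In that preparation many peptides fail to reach the filtrate, and I would re-extract with 0.05% RapiGest or 0.1% trifluoroacetic acid before interpreting anything.

These samples were loaded whole. There was no membrane to cross and no retained fraction to discard, and the heavy albumin band agrees with that. I can read this gel in the ordinary way.

I will estimate the apparent size of each small band from the markers, note which lanes contain it, and compare intensities only qualitatively, since silver staining has a narrow linear range. The clear small markers tell me that this region ran and stained properly.

My slide will say that a few bands below 10 kDa are detectable in whole blister fluid at this loading. As with any gel, a band may hold several species and scarce ones may be invisible. No new preparation is needed.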